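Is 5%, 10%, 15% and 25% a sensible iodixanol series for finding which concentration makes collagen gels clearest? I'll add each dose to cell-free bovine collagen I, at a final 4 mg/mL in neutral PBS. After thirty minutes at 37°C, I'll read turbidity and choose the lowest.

Your clearest well could simply be liquid. This collagen fails to set in that time with just 3% iodixanol, and all your doses exceed that. If you must premix, use a covalently crosslinked formulation. Otherwise, set plain 1 mm gels and try introducing each dose in isotonic buffer afterward, with two or three changes over an estimated hour. Start with a spare at 25%, tilting it beside an unsoaked gel for as long as your readings will take. Once it holds equally well, run the series by soaking.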